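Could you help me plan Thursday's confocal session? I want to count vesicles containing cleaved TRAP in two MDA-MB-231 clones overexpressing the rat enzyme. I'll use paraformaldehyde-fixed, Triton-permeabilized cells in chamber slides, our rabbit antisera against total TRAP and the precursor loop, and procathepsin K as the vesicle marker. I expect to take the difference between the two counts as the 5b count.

That difference would credit vesicles to 5b without showing that they contain it. Mock-transfected MDA-MB-231 cells also have vesicles that the total antiserum detects and the loop antiserum misses, although their blots show no 5b.

Reserve chambers for mocks, and verify by reducing blot that they have precursor without detectable fragments. Stain them and both clones with each antiserum, holding acquisition settings constant across lines. Subtract provisionally only if clearly stained mocks lack the gap. If they show it, as expected, or aren't ready by Thursday, report total-TRAP vesicle counts with no isoform attached.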